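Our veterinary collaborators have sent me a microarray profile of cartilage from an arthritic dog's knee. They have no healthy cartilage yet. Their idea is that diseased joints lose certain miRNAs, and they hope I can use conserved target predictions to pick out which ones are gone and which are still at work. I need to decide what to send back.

My first impulse is to look for highly expressed target sets and call their miRNAs lost. But high compared with what? Here I can only compare them with other genes in the same sample. On that comparison, a raised set points to no detectably lower miRNA level than an unshifted set does. Plausibly, many miRNAs in the unshifted group are already too sparse to matter, so being sparser adds nothing. Raised sets also lean toward lengthy, GC-poor 3′UTRs, although nobody should take that as a proven cause.

What I can send is a provisional list of miRNAs still at work. For each seed family with over 50 expressed targets, I will test whether those targets fall below the pool of all expressed predicted targets. The remainder will share one category, with repression undetected.

For the question of loss, I will request healthy cartilage, because the same targets rising between conditions can indicate lost repression. Since I am extending mouse and human experience to dogs, I will also ask for RT-PCR on the candidates.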